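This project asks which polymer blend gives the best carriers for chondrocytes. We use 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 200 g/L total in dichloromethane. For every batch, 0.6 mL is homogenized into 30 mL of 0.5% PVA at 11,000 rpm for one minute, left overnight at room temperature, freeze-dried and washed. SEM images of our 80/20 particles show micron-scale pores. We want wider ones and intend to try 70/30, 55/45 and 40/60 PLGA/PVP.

The blend comparison will proceed as proposed. Adding porogen can be the wrong first step when the oil-to-water ratio is limiting pore size. That happens near 1% v/v, where the bath stays below dichloromethane saturation, and again from about 3%. Here, 0.6 mL in 30 mL is 2%, within the favorable 2–2.5% range, and the existing images agree. There is no ratio problem to correct.

We will prepare independent replicate batches of each blend in random order, holding volumes, total polymer concentration, mixing and evaporation constant. All batches will be sieved between 40 and 100 µm, and FTIR will be used to verify that washing has removed the PVP.

Pores will be measured by SEM on several particles per batch. Batch means will be plotted against PVP fraction, with the batch as the unit of replication. We expect pores to widen as PVP increases, reaching roughly ten microns or more in the richest blend. Finally, we will seed all blends under the same conditions, count chondrocytes per particle, and choose the blend whose intact particles carry the most cells.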